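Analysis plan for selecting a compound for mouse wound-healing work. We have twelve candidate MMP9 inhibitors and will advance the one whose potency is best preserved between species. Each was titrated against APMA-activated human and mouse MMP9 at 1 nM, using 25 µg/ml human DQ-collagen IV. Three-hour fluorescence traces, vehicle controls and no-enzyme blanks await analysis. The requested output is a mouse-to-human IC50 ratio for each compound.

Before fitting curves, we will compare each vehicle control with its blank. We expect human MMP9 to give a rising signal and mouse MMP9 to stay at blank level, because even active mouse enzyme reportedly fails to digest this human substrate detectably. The evidence is limited, so our controls will decide. Without uninhibited cleavage, no mouse IC50 or ratio will be reported from these plates. We will instead repeat both titrations on 25 µg/ml DQ-gelatin for 30 minutes, starting with 0.25 nM human and 1 nM mouse enzyme, and select from those ratios.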